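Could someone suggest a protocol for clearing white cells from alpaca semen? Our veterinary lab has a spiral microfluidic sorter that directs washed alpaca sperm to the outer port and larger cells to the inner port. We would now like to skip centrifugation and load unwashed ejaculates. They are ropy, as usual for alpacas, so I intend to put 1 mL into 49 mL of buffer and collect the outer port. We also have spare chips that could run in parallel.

The main change is to send the collected fraction through repeatedly. Heavy dilution does not make viscous semen behave like buffer. On the first pass, the leukocyte-sized stream can move to the outer port, carrying most of those particles into a sperm fraction whose yield looks fine. The first one or two passes chiefly condition the liquid, and useful separation follows.

The working explanation is that surviving gel collects along the inner wall and crowds out large particles until it is broken up or discarded. That is unproven, and I cannot promise that alpaca semen responds the same way, so treat this as a protocol to validate.

1. Allow whatever liquefaction will occur, then measure the dripping thread. Score up to 2 cm as low, 2-4 cm as intermediate and over 4 cm as high. Anticipate trouble above 2 cm.
2. Make your 50-fold dilution. For test runs, include fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.
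3. Check the dead volume. Each pass keeps about half the liquid, leaving roughly 3 mL of your 50 mL after four. Parallel chips add dead volume and could cost you one of the late passes that actually purify.
4. Use the flow rate optimized for washed cells. Recirculate the outer output and discard the inner, planning on four passes.
5. After each pass, count sperm and beads, and look for the large beads returning to the inner wall. Do not give up over poor early removal.
6. Calculate each pass's carryover as large beads collected at the outer port divided by large beads loaded, using concentration times volume. Multiply these fractions for the total, since they will not be constant.
7. Finish when you reach your purity target. If focusing does not recover, increase the dilution or wash first.

Finally, confirm the result with actual alpaca leukocytes. Assess motility and viability separately, because the sorter selects for neither.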